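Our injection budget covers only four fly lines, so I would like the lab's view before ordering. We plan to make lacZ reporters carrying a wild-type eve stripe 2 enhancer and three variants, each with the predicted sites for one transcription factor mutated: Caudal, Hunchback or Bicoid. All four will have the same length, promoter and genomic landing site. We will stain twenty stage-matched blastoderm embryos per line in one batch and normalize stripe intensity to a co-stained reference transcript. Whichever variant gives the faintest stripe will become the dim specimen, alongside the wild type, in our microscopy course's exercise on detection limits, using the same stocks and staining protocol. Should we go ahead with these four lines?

The course needs one reliably faint stripe, and the line will be picked after staining, so I need not predict which variant supplies it. Does it matter why that stripe is faint? The mutated sites might normally recruit an activator, or they might hold a repressor in check. Losing either function would lower expression, and single mutants could not tell them apart. But nobody is assigning roles to these factors, and students would see the same weak signal either way.

What matters is that the dimness is repeatable. The shared promoter and landing site tie differences to the inherited enhancer, while stage matching, one staining batch and a reference transcript limit handling effects. With twenty embryos, each mean is uncertain by less than a quarter of the spread between embryos, and if two variants tie, either will do. The course then reuses the same stocks and protocol.

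Go ahead with the four lines. If one variant proves completely blank, take the faintest visible stripe. I am fairly confident that three variants will yield a useful specimen.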